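Paired pipette recording is meant to count the connections between neurons. In rat hippocampal slices it can miss most of them despite flawless traces, possibly because ATP and GTP escape from the pipettes and suppress transmission before the counting starts.

Calcium indicators are meant to report neuronal firing. Yet heavy expression of a slow indicator in the mouse dentate gyrus raises excitability and can provoke seizures, which checks at the beginning and end may miss. Both tools alter living tissue while passing ordinary quality checks.

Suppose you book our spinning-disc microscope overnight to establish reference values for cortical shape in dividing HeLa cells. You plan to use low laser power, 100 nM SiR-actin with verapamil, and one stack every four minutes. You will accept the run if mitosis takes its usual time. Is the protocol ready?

We would ask what the label does while attached to a structure that is still working. A reagent can disturb one function and spare another, so a general sign of health need not vouch for your measurement. Division timing is your equivalent of the flawless trace. Cells stained with SiR-actin can be distorted yet divide on schedule, and your reference values would then describe outlines more irregular than normal.

Please revise the staining first. HeLa cells can develop blebs and aggregates after six hours in 100 nM SiR-actin, probably because it stabilises filaments, and verapamil can bring on blebs within an hour. We recommend 1 µM SiR-XActin, a different, weaker-binding compound. Incubate for about two hours at 37°C, skip verapamil and do not wash. The evidence comes from its developers, so compare shapes with a solvent-only well in transmitted light over a full night.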